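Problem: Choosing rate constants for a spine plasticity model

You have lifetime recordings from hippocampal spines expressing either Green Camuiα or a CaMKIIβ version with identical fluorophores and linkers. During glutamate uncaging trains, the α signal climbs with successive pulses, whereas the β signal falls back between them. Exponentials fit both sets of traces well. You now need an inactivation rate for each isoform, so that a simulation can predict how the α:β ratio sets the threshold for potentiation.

Possible cause of the difference: The β sensor may be incompletely assembled. Tagging both ends preserves α holoenzymes but appears to leave much of β in smaller species. Sustained activity requires phosphorylation between neighbouring subunits, and losing that phosphorylation speeds α decay roughly tenfold. Your model could therefore inherit a large error that neither good fits nor normalization would reveal.

Before exporting any rates:

1. Size both sensors, as this is the deciding check. Express each sensor and a singly tagged reference of the same isoform separately in HEK293 cells for two days. Sonicate in buffered saline, ultracentrifuge, and run the supernatants on Superose 6, with excitation at 475 nm and emission at 507 nm. Compare the peak area near the reference with that of later, smaller species. Exclude cleavage on a denaturing gel.

2. Cross-check the lysates by fluorescence correlation spectroscopy, including a monomeric control. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], where T is diffusion time and w and z are the lateral and axial focal radii measured with beads. With two-photon excitation, D = w²/(8T). Expect around 10 µm²/s for holoenzymes and 60 µm²/s for truncated monomers, but rely on your controls, and remember that one value can hide a mixture. Coexpress increasing proportions of untagged subunits to probe coassembly.

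3. Image mutants. Blocking calmodulin binding should eliminate the response. Removing the autophosphorylation site should speed decay, and if it does not, the sensor may already lack sustained activity.

4. If assembly is abnormal, change linkers, move tags or add untagged subunits, then size and image again. A gap that closes with restored assembly suggests an artefact. Calibrate amplitudes separately.

The β evidence comes from cell-line lysate. The neuronal effect is inferred, native subunits may partly rescue assembly, and real isoform differences remain possible. Until the checks pass, label your rates as sensor properties that may reflect assembly.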